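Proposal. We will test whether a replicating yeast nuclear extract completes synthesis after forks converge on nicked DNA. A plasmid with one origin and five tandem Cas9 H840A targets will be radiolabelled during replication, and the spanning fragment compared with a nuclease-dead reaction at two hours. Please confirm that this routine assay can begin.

Review. You have chosen intense nicking without a gentler comparison, yet strengthening a stimulus can reduce its useful product. When yeast gene arrays are expanded by nicking both flanks, two strong guides can add fewer repeats than an unequal pair, perhaps because coincident breaks frustrate repair. Your clustered targets could similarly buy breakage at the expense of synthesis, and you would wrongly declare the extract deficient.

In frog egg extract, five tandem targets give efficient collapse without detectable completion, whereas one allows repair. Retained Cas9 is the likely reason. Whether yeast extract behaves alike is unknown, so please add a single-target construct first, with about six replicates. Judge each construct against 1 − f/2, where f is its measured collapsed fraction. At 30% collapse, repair must lift the signal above 85% of control.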